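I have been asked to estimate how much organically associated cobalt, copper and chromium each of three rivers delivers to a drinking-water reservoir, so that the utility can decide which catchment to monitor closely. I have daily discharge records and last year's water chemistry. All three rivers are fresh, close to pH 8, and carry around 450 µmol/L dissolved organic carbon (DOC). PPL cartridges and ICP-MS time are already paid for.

Each delivery estimate will be concentration multiplied by discharge, so anything my cartridge misses drops out of the budget. My instinct is to load the water unaltered to keep complexes together. But most ligands are charged at pH 8, and I would be pouring them away with their metals. Chromium could look almost absent.

At pH 2 the ligands are protonated and about four times as much carbon stays behind. My gain in metal equals that carbon gain multiplied by the fold change in metal per carbon. Copper per carbon falls by about half, leaving twice the yield. Cobalt should rise about fourfold and chromium by tens of times.

I will therefore work as follows.

1. I will filter each sample and set aside portions for DOC and total dissolved metals.
2. I will add trace-metal-grade HCl until the filtrate measures pH 2.
3. I will condition a 1 g cartridge with methanol and then 0.01 M HCl.
4. I will load one litre slowly. Its 0.45 mmol of carbon is below the limit of about 1 mmol per gram.
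5. I will rinse with two cartridge volumes of 0.01 M HCl and dry under nitrogen.
6. I will elute with at least 5 mL of methanol and weigh the eluate to find its volume.
7. I will evaporate an aliquot completely, take it up in 1 M nitric acid with rhodium as internal standard, and sonicate for 10–15 minutes before ICP-MS.

The expected gains are not established for every river, so I will first run one water in replicate at both pH values, comparing blank-corrected yields and metal/carbon ratios. Chromium blanks need particular attention.

Recovery is extracted metal divided by total dissolved metal loaded. If the totals involve chelating resin, I must UV-digest first or cobalt may read severalfold low.

I may still recover only a tenth or less of the copper and cobalt, and acid can redistribute metals. I will therefore report deliveries of metal extractable by PPL at pH 2. I would rethink this plan for an estuary, where copper and nickel lose the benefit by a salinity of about 17.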